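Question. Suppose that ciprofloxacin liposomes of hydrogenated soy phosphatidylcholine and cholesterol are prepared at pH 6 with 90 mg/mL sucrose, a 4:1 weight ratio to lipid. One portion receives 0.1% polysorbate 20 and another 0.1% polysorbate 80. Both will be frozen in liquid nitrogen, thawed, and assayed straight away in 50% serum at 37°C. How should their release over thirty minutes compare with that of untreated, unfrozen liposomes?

Model answer. Leaked drug can crystallize outside the vesicles on standing, but an immediate assay leaves little time for that. The important feature is that two similar additives are being carried through a change of physical state. Similarity in solution is no assurance of similar behaviour after freezing, even with a protectant present. Moreover, cargo that solidifies inside a vesicle no longer contributes to the dissolved concentration that drives it out.

The additives here are the polysorbates, and the cargo is ciprofloxacin. Predicting two smooth suspensions with accelerated release would overestimate both their stability and their speed.

Sucrose does not make every surfactant safe to freeze. Polysorbate 80 causes agglomeration, so that portion is likely to give no interpretable curve, although the concentration dependence is uncertain. Polysorbate 20, like Brij 30, leaves the liposomes dispersed. This difference is unexplained and could not have been deduced.

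The polysorbate 20 portion should begin with 15–20% free drug, and then release about a fifth of the remainder, roughly half the unfrozen rate. The surfactant mainly supplies a burst. To show this, inspect both portions at thawing and thirty minutes later, rejecting any with deposits or increasing turbidity. Measure percentage free drug at zero and thirty minutes, R0 and R30, and compare 100 × (R30 − R0)/(100 − R0) with values for unfrozen and surfactant-free frozen controls.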